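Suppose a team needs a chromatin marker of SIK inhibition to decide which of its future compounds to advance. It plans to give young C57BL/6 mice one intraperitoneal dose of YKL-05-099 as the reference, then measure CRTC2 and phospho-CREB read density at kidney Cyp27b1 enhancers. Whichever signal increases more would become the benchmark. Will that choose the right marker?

Start with the measured ratio, R = treated normalized read density / matched-vehicle normalized read density.

An injected compound reaches the whole animal, so it can alter that ratio through kidney SIKs (S), extra parathyroid hormone (H), or other routes (O). Assuming, purely for illustration, that these add, R − 1 = S + H + O.

One ratio cannot separate three terms, so the largest response need not be the best marker. YKL-05-099 raises parathyroid hormone (PTH), and H likely explains its severalfold phospho-CREB increase. That benchmark could therefore reward compounds for raising PTH.

To remove H, use a treatment that leaves PTH flat. SK-124 does so, and it recruits CRTC2 without increasing phospho-CREB. Because outcomes differ across labs, verify this with serum at 0.5, 1 and 3 hours and at harvest against matched vehicle.

To make O less plausible, require agreement between structurally unrelated inhibitors. CRTC2 recruitment passes, making it probably on-target.

The team should benchmark on CRTC2, with SK-124 as the reference and PTH measured for every candidate.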